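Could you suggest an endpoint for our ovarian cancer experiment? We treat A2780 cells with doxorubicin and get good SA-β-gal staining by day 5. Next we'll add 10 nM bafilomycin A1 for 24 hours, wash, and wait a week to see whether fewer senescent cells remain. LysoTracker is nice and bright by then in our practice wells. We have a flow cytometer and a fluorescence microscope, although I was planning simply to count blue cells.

Leave SA-β-gal out of the endpoint. It can remain almost absent a week after bafilomycin in cells that otherwise look senescent, even when LysoTracker is bright. You could mistake that for clearance.

Count and sample both arms and untreated cells before the inhibitor, at washout and at the finish. Run ethanol-fixed cells with propidium iodide and RNase, collecting at least 10,000 events on a log scale. Keep giants, exclude doublets and anchor shared gates on untreated G1. Report the fraction above 4C and the corresponding number per dish, since delayed diploid regrowth distorts percentages.

Use your microscope to score enlarged, p21-positive cells that take up no EdU over 24 hours, with size and p21 cutoffs at the untreated 95th percentile. Favor this score if polyploidy is uncommon. Add IL-8 and VEGF secretion per cell, a death measurement and a regrowth follow-up.

Support for this comes chiefly from one colon line, so stain some wells anyway. Your score should roughly match them after doxorubicin alone. Suspect interference if bafilomycin removes only the color.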